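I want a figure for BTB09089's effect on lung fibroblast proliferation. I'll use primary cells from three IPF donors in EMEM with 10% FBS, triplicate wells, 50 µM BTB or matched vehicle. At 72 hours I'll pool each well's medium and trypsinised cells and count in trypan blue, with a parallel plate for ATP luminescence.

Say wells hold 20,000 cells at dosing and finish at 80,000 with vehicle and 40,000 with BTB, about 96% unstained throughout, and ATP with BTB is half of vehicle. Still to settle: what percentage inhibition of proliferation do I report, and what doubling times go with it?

Doubling-time arithmetic works best for cell lines growing exponentially with little death, so I need to ask whether these primary fibroblasts behave similarly enough.

Could 50 µM BTB be killing them? Trypan blue counts can miss death when floating cells are discarded, but here the medium is pooled with the trypsinised cells. At 96% unstained, I have only about 1,600 dead cells against a shortfall of 40,000. Killing would have to remove many cells without leaving stained remains or lowering viability. A brief early loss isn't strictly excluded, but nothing points to it. ATP also falls in proportion to cell number, so ATP per cell is unchanged, which fits fewer healthy cells.

Primary fibroblasts are also large, contact inhibited and often partly senescent. If vehicle wells became confluent early, I would underestimate the effect, but a fourfold increase in three days is healthy growth for these cells and gives little reason to suspect a long plateau. I would simply treat the doubling times as population averages over the interval.

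Vehicle cells go from 20,000 to 80,000, making two doublings in 72 hours, while treated cells make one.

I would report 50% inhibition of proliferation rate, with doubling time lengthening from 36 hours with vehicle to 72 hours with BTB, and no detectable loss of viability. Final cell number and ATP also happen to be 50% lower. Net cell gain falls by 67%, from 60,000 to 20,000, so I would state in the legend that the figure uses growth rate.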